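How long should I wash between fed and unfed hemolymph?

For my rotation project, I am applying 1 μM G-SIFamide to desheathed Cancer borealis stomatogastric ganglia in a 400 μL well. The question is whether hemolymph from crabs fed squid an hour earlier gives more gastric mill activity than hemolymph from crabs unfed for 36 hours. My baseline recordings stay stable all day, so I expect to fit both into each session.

Washing until the pyloric response returns and then switching conditions is standard, but here it gives false reassurance. One dose in hemolymph leaves gastric mill activation largely suppressed for hours, even though the peptide still speeds the pyloric rhythm. No wash is known to fix this, and alternating the order just dilutes the feeding effect.

Assign each ganglion randomly to fed or unfed hemolymph for a single peptide application. Compare rhythmic fractions across ganglia, scoring inferior cardiac bursts of a second or longer with pyloric pauses. Don't insist on lateral gastric/dorsal gastric alternation.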